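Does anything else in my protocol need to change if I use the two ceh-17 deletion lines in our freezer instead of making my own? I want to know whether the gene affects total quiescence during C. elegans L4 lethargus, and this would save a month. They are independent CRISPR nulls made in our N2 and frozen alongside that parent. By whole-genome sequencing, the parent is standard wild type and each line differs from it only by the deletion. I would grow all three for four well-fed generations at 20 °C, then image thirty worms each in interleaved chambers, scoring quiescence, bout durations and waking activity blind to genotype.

CRISPR editing can leave off-target mutations, and the clonal propagation that follows can fix unrelated variants. Either could alter a behavior as sensitive to background as quiescence. Here, sequencing shows that each line differs from the parent only by its deletion, and anything sequencing missed is unlikely to have arisen in two independent lines. Laboratory N2 stocks can also drift in ways that affect arousal, but this parent is verified as standard wild type.

Freezing preserves a strain, but also subjects it to starvation, cryoprotectant and thawing, and some effects of starvation can persist in descendants. The parent was frozen alongside the mutants, so it shares that history and has not had extra years on plates in which to diverge. Four well-fed generations allow such effects to fade, and a common 20 °C removes temperature as a source of differences in developmental rate.

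The chambers confine the worms as well as keeping them in view, and loading and illumination can stimulate them. This deserves thought because ceh-17 is needed for normal development of ALA, the neuron that drives quiescence after cellular stress. Injurious conditions could add quiescence to the parent that the mutants lack. Nothing described involves heat shock, ultraviolet exposure or a similar insult, however, and newly made deletions would respond to the chambers in the same way. Interleaving spreads ordinary differences in food, light and temperature across genotypes.

Scoring by movement can make a sluggish animal appear to sleep more, which matters for a gene involved in axon growth. Waking activity is already being measured and would expose a general motor defect. Bout durations will show whether similar totals conceal fragmented quiescence, and blinding protects the judgment calls. Thirty worms per strain may miss a very small effect, but that limit has nothing to do with who made the lines.

A month of new editing would only reproduce materials that already exist with their matched parent and sequence verification. Use the two frozen lines and run the protocol unchanged.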